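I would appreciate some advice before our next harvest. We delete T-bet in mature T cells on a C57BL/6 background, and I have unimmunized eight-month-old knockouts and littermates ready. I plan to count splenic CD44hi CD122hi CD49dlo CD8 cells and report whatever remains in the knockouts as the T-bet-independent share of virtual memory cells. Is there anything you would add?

Stain with anti-Ly49 (14B11) before naming those survivors. That gate also captures Ly49+ regulatory cells, which build toward a midlife peak and apparently persist without T-bet. They could make a nearly complete loss look partial.

Measure the gate's Ly49+ proportion, f, in every knockout and littermate. Compare gate frequency × (1 − f), and report both subsets per spleen. A shared correction would fail because genotype changes f. Labs disagree on how general this is, so test your remaining cells for Helios and check whether CD122 intensity has shifted.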